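It is easy to assume that a fully filled gelatin methacryloyl print is nearly as stiff as a casting of the same ink. Printed into a bath of gelatin particles, it can be over ten times softer, probably because trapped particles melt and leave pores.

Likewise, digital PCR can make one insert near a bacterial replication origin look duplicated against a distant reference. Copying speeds borrowed from other species predict little bias in slow growers, but these probably copy slowly too, leaving many chromosomes half finished.

Each expectation depends on a quantity that changed when the subject did.

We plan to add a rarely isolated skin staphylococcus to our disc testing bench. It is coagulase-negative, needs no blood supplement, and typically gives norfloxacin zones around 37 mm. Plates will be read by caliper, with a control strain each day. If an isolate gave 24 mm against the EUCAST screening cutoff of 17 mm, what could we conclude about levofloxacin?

Here a limit shared across a genus meets a species with a high baseline. An inherited number describes the newcomer as though it were an ordinary member of the old group. The cutoff is our cast gel or borrowed copying speed, and it would call this isolate ordinary despite a 13 mm deficit. Resistance could be overlooked, although that is only a suspicion in this species.

In *Staphylococcus pettenkoferi*, whose usual zone is about 36 mm, resistant isolates can pass at 22–25 mm, probably because they start so high. Treat a similarly shrunken zone as unresolved.

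1. Compare each passing zone with its species' usual size.
2. If it is well below, withhold the inference and measure the levofloxacin minimum inhibitory concentration (MIC).
3. Report an MIC above 1 mg/L as resistant.
4. Plot zones against MICs for this species alone, and set a retesting trigger near the main cluster's lower edge.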